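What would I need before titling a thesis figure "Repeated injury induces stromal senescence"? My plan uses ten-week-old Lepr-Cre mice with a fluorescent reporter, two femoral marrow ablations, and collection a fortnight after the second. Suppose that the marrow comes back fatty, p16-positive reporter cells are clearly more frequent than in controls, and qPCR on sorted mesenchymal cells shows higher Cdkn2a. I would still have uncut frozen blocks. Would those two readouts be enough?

Go back to the blocks, co-stain p16 with perilipin and LepR, and count fat cells and stroma separately. Your two readouts would not be enough without that.

After repeated ablation, some stromal cells become adipocytes and go on expressing the reporter. Those adipocytes can carry the bulk of the p16 signal, so your graph could climb even if the remaining stroma barely changed. The qPCR keeps a stromal contribution in play, since the sort probably captures few adipocytes, but it measures the fraction as a whole and cannot say which cells express Cdkn2a.

Use 7 µm sections from both groups, with all three antibodies at 1:200. Plot one p16-positive fraction for perilipin-positive reporter cells and another for reporter cells that lack perilipin and stain for LepR. Leave out osteoblasts, and try z-stacks wherever a nucleus could belong to either of two cells.

Your title is justified only if the second fraction exceeds controls and an arrest or DNA damage marker points the same way. If the rise depends on fat cells, write "adipocyte-associated." Until you have checked, use "Repeated injury increases p16 in the Lepr lineage."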